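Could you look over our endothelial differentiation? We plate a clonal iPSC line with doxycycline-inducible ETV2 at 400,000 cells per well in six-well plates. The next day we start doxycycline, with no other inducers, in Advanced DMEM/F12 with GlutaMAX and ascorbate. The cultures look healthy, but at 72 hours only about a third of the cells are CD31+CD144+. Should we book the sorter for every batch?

The word "Advanced" on your bottle stands out. That formulation contains insulin, which lowers purity when ETV2 alone drives conversion, so it cannot stand in for plain DMEM/F12. Your wells are also too sparse. Seed about 2 million cells per well in mTeSR with 10 µM Y-27632. Once they are nearly confluent the next day, rinse and give plain DMEM/F12 with 1 µg/mL doxycycline daily for three days, without insulin, serum or growth factors. Expect over 95% double-positive cells without sorting, but fewer cells than you plated.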